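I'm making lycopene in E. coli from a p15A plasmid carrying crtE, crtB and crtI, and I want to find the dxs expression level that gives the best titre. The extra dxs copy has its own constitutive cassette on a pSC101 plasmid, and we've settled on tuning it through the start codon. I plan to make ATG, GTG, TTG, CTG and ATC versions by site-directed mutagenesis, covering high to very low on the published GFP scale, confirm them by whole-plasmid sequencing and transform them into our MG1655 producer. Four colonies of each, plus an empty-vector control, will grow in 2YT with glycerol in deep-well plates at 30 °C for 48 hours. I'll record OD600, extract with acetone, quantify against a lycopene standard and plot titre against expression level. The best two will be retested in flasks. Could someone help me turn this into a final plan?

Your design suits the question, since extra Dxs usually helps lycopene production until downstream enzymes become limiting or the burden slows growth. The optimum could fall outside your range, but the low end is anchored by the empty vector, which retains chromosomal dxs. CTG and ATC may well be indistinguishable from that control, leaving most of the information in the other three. That guess, however, comes from GFP. Does a codon's strength belong to the codon alone, or also to the gene behind it? The coding sequence affects folding around the start and may supply alternative starts, so the values could shift. How far they shift had to be discovered by experiment, and the evidence so far is limited. A codon can be severalfold stronger or weaker than expected, ranks can reverse, and supposedly inactive codons can be useful. Your five may therefore miss the best level.

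Replace them with a single NNN library at the dxs start. Screen about a hundred producer colonies under your planned conditions, with ATG and empty-vector controls. If the pool is even and any three codons would serve, that gives about a 99% chance of including one. Sequence the highest producers, which will reveal any unexpected codons, then remake the best two and test four colonies of each in flasks. Plot titre by codon and keep the winner, however weak it looks on the GFP scale.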